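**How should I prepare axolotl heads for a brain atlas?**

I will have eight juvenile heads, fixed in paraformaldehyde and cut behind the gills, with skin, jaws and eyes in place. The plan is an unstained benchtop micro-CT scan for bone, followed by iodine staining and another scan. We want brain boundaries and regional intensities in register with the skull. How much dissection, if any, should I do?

**Best answer**

Immersion stains everything in the specimen, including parts you don't care about, and those parts still lie in the beam. Any that become extremely dense will filter out low-energy photons, producing streaks and dark bands that spill into adjacent tissue.

In fish, the lenses do this. That rests on pilot work, and I wouldn't assume it for an amphibian, but axolotl lenses lie close enough to the forebrain that your atlas could acquire a falsely dim region. Your bone scan can't reveal the risk, because the density arrives with the iodine. Stain two heads first, one with lenses and one without, and see whether streaks around the orbits accompany the lenses.

If they do, remove both lenses from the rest after the bone scan and before staining, just as for fish. Keep the head moist, open a small slit at the edge of the cornea, sever whatever holds the lens, and lift it clear. Leave the eye cup seated, since pulling it can disturb the optic nerve and brain.

Start with the braincase unopened. Fish about 9 cm long stain in roughly four days in 50 mL of stirred 1% iodine and 2% potassium iodide, replaced daily. Try that, scanning at each change until the slowest region has clear edges and strong contrast.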